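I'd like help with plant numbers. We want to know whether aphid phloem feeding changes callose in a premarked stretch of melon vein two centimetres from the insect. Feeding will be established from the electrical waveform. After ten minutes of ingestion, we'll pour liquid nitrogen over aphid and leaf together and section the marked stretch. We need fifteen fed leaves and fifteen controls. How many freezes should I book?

Your pour hits a loosely attached insect, and anything held that lightly may be washed from its place. Indeed, you will probably lose aphids and their stylets. That matters when the stylets are needed to identify the penetrated cell. For such work, people hang the aphid below, freeze from the opposite face, and still allow two or three attempts per sample.

Your evidence of feeding, however, is already saved in the waveform, and your tissue is identified by a mark two centimetres away. A leaf without stylets answers your question equally well. Pour as planned, treat the controls identically, and book thirty freezes, with your usual spare plants for non-feeders and sectioning losses.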